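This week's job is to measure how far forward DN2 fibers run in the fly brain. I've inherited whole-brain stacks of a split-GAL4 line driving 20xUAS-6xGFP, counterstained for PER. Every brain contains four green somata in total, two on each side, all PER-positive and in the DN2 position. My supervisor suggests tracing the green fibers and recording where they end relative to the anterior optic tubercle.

Could any of this signal belong to a neighbor? That would worry me with a broad driver narrowed by GAL80, where whole groups can stay labeled despite expressing the gene whose promoter drives the repressor. I would then keep every parent cell type in play until I saw it silenced.

These brains involve no predicted subtraction, and every labeled soma is an identified DN2. There are no competing arbors to exclude. I'll follow the suggestion: trace forward from the somata, mark the fiber tips and measure their distance from the tubercle.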